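Staining yeast nuclei for the DNA-binding protein RPA is meant to show how far broken DNA ends have been trimmed. However, RPA also gathers in clumps of unknown nature, even in mutants incapable of trimming. Summing the brightness of a nucleus should therefore exaggerate the process.

Infrared estimates of polymer grafted onto cellulose have a related weakness. Free crosslinked particles become trapped when the cellulose is precipitated, resist washing, and absorb just as grafted polymer does. Each method adds a bystander's signal to that of its target.

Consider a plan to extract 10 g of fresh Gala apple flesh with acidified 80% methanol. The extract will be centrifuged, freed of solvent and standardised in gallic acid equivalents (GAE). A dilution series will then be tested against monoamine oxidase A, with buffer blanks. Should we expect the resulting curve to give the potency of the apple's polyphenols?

Inhibition is also a combined signal, to which every active substance in the well contributes. Polyphenols correspond to the trimmed DNA or true graft, while the counterpart of the clumps and particles is thaumatin-like protein. Apple extracts retain roughly 0.3 mg per gram of flesh, and the isolated protein fraction inhibits this enzyme. Cultivars may differ, but expect a curve that describes the whole mixture, so assigning it to polyphenols risks crediting them with the protein's activity.

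Clumps can be outlined in an image, but dissolved protein requires physical separation. First look for its Coomassie band near 33 kDa on reducing 15% SDS-PAGE. Then fractionate on Superdex 75, where protein emerges near 0.6 column volumes and polyphenols trail past a full volume. Verify that the polyphenol pools lack the band, remeasure their GAE, and compare their inhibition with that of the protein fraction and crude extract.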